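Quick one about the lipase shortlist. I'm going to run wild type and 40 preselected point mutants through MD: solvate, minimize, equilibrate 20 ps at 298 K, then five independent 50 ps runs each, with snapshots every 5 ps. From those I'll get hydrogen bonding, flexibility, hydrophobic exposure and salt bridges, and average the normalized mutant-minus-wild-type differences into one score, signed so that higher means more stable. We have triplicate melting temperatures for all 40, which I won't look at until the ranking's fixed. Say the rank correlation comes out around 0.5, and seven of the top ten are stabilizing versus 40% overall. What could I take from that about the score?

Your signal starts as a local response to each mutation, and the first place it can be lost is the simulation. Runs of 50 ps miss unfolding and any lid movement, but they can pick up poor packing, broken hydrogen bonds and newly exposed hydrophobic surface. Missing the slow events limits how good the score can be, but would not manufacture agreement with melting temperatures you haven't seen.

The next loss comes from saving only every 5 ps, which discards the fast motions between frames. However, you are estimating averages and fluctuation sizes, so you don't need to trace those motions. You have about 50 frames per variant across five runs, and closer frames would be increasingly redundant. If sampling noise swamped the differences between mutants, the correlation would be near zero, so a value of 0.5 would itself show that enough signal survived. Averaging the four metrics loses some further detail, but all 40 mutants reach the final comparison, so none drops out to flatter the result.

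You could conclude that the score has real, moderate ranking ability on this shortlist. A correlation of 0.5 with 40 mutants gives p of about 0.001 and a rough 95% interval of 0.2 to 0.7. Seven stabilizers in the top ten, against four expected, is a 1.75-fold enrichment (one-sided p about 0.03), though it comes from the same data. That supports using the score to prioritize similarly preselected mutants of this lipase, with melting measurements still deciding the individual winners.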